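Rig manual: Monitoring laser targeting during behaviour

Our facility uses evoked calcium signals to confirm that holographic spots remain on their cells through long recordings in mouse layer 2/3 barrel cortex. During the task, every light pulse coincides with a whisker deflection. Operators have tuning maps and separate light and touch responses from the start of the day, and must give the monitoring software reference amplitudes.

Light and touch responses add almost fully in cells that the whiskers drive well, whereas untuned and ipsilateral-preferring cells fall roughly 0.1 ΔF/F short.

1. Group targets by tuning, because one rule cannot fit both kinds.
2. Give well-driven, contralateral-preferring groups the full sum as their reference. Lowering it for inhibition could conceal real drift.
3. Give other groups the sum minus 0.1, or normal suppression will resemble missed targets.
4. Verify both references with interleaved single, paired and blank trials while alignment is good, since the offset is not established across rigs.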